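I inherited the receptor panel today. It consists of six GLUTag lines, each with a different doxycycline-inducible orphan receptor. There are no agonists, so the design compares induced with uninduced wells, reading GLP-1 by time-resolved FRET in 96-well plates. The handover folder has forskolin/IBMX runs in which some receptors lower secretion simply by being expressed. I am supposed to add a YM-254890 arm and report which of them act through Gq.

I would be looking for secretion to recover under YM. But YM itself pulls down forskolin/IBMX-stimulated release in GLUTag cells, so a real recovery could be cancelled out. A different reader and an inducible design do nothing to prevent that. Neither does dropping to 100 nM, and I cannot trust forskolin alone.

I'll start with the phorbol ester PMA at 300 nM for two hours in 1 mM glucose, since YM leaves that response intact. Each line needs basal and PMA wells, induced and uninduced, with vehicle or YM added 20 minutes earlier. I'll titrate from around 100 nM against calcium responses to a known Gq-coupled agonist.

My first check will be whether uninduced PMA wells match with and without YM. Then I'll calculate 100 × (induced / uninduced − 1) for stimulated wells within each pretreatment. Reproducibly weaker inhibition under YM would suggest Gq.

Constitutive inhibition can disappear under PMA, though, so I need a pilot, with 50 mM KCl as the less proven fallback. Anything visible only with forskolin/IBMX stays tentative until I confirm it genetically.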